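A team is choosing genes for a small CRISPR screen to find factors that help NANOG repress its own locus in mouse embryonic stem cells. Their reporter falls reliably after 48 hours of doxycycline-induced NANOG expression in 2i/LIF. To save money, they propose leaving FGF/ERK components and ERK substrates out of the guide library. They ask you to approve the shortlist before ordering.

Keep those genes until autorepression has been tested in serum/LIF with 1 µM PD0325901 as the sole inhibitor.

**1. Why can the existing data not justify the shorter list?**

The omission assumes that repression occurred with ERK silent. Yet the CHIR99021 in 2i permits ERK phosphorylation to resume around 8 hours after a medium change, even without added NANOG. Most of a two-day assay could therefore involve ERK signalling. PD0325901 by itself maintains the block and is expected to abolish autorepression, so the team risks discarding the very genes it seeks.

**2. What work should precede the order?**

Passage the line at least twice in four versions of serum/LIF: inhibitor-free, 1 µM PD0325901, 3 µM CHIR99021, and the combination. Carry serum-free 2i along if that is the routine medium.

Published experience is not uniform, so check the rebound in this line. Probe phosphorylated and total ERK at 1, 4, 8, 12, 16 and 24 hours after feeding and onward to harvest, with PD0325901-only and 2i lysates sharing a membrane. If phosphorylation resumes, titrate each compound against a fixed dose of the other to obtain lasting inhibition.

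Run wells with and without doxycycline in every medium, in biological triplicate or more. At 48 hours, subtract background from the reporter medians and compute 1 − (induced/uninduced). Verify induction in each condition, because weak expression or Nanog-low cells can mimic a blocked response.

**3. Which result decides the library?**

Retain the ERK branch if repression fails under lasting inhibition but continues where phosphorylation resumes. Back this up in CHIR99021-free medium with 2 µM SU5402, or by deleting Fgf4 or Fgfr2. Drop the branch only if repression withstands inhibition confirmed for all 48 hours. ERK's role within 2i itself is inferred, so before screening there, suppress the rebound with additional PD0325901 or an ERK inhibitor and ask whether repression goes too.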